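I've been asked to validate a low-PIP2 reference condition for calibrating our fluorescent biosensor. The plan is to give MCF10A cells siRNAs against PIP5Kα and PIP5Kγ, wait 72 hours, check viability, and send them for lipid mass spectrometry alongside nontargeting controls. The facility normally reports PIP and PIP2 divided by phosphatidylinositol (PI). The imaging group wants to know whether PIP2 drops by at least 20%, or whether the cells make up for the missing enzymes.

Whatever number I hand over gets built into the calibration, so I need to trust its denominator. This double knockdown lowers measured PI per sample without significantly reducing viability. Passing the viability check therefore won't settle anything.

What would that do to my answer? If PI per cell were down 20%, a 20% loss of PIP2 would read as 0.8/0.8 = 1. Unchanged PIP would read as 1/0.8 = 1.25. I would report compensation and substrate buildup, and reject cells with exactly the depletion we want. Internal standards and tight replicates would leave that error intact.

First, then, I'll request PI corrected against its own internal standard and nothing else, from at least three independent experiments with matched seeding and harvesting. I'll take the log of knockdown over control in each, calculate the mean and its 95% confidence interval, and convert back. PI is acceptable only if that interval excludes a shift big enough to change my verdict on the 20% target. A nonsignificant difference won't do. If PI passes, I keep the ratio for its precision.

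I expect it to fail, so next I'll look at replicate scatter with an independent measure of input. I shouldn't count on a rescue. In this knockdown, total protein, a loading-control protein and other phospholipids are all too imprecise to pick out a 20% change readily.

That leaves acute inhibition, which works, although I have no grounds to promise a better reference than the siRNAs would give. I'd run 30-minute dose series against vehicle, with CRT349 spanning its half-maximal concentration of roughly 30 µM, and confirm with CRT630 at up to 10 µM. Both lower PIP2 and raise PIP with PI steady. I'll avoid 30 µM CRT630, which raises PI, and recheck PI at every dose.

Unless PI or a substitute passes, I'll report the knockdown's depletion as undetermined and build the calibration on inhibitor-treated cells.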